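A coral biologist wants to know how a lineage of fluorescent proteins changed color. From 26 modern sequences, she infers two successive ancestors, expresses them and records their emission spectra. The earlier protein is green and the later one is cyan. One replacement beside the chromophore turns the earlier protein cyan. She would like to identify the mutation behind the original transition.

Ancestral residues are estimated from whichever modern sequences were sampled. To see what follows, suppose that k nested groups each gained a residue independently, and only those groups represent the clade. One gain on their shared stem explains the data more cheaply than k gains, so reconstruction tends to date the change too early.

Now add m separately branching lineages that retain the old residue. Counting changes as a rough guide to likelihood, an early origin costs one gain plus m reversals, while separate origins still cost k. The true history wins when 1 + m > k.

Emission appears nowhere in this comparison. The replacement turns the protein cyan whenever it arose, and the later ancestor could really have been cyan through another change.

She must therefore find the missing lineages. She should add homologs densely, especially early branches and close outgroups, rebuild the tree and both ancestors, count origins, and test the revised substitutions. Until placement and effect both hold, her replacement is only sufficient for cyan emission in that background.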